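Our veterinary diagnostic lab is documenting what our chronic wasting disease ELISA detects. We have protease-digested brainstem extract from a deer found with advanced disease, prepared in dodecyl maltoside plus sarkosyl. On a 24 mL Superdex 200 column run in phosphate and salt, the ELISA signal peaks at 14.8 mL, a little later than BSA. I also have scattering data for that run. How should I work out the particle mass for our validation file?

Your sample contains detergent, but your running buffer does not. Under those conditions, large prions can apparently lodge on the resin and come off when micelles of about 70 kDa pass. Your 14.8 mL may therefore simply mark the micelles' arrival. The evidence comes from hamsters and mice, and laboratories disagree, so check it in deer as follows. Give step 4 priority.

1. Run the ELISA on everything from ahead of the void to well beyond the micelles. Identify tubes by elution volume alone.
2. Inject a blank with identical detergent concentrations. Micelles can vastly outnumber protein particles, so disregard any scattering mass that the blank reproduces.
3. Add both detergents to the running buffer and repeat. A move to roughly 9–13 mL points to adsorption. Do not assume that the particles have reassembled.
4. Put the original extract and the peak on iodixanol velocity gradients, with monomer and size markers in parallel. Include a detergent-containing gradient, and match sample density to the top layer to avoid reaggregation at an interface. Small oligomers will barely move, while large multimers will travel down.
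5. Compare signal before and after a 300 kDa filter. Poor passage only corroborates a large size, since protein can bind the membrane.
6. If you need a number, spin extract and standards without a gradient for one fixed time at several forces. Find the force at which each has half the concentration in the upper supernatant that it has in the lower. Fit the standards' log mass against log force, then extrapolate. Elongated or lipid-bearing particles will probably read low.

Protease-resistant particles from advanced disease are usually hundreds of kilodaltons to megadaltons. Small oligomers can predominate in early infection or freshly amplified samples, so don't extend your answer to those.

For now, enter "size undetermined, probably large multimers". If sedimentation contradicts the column, file the sedimentation bound together with species, tissue, stage and standards.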